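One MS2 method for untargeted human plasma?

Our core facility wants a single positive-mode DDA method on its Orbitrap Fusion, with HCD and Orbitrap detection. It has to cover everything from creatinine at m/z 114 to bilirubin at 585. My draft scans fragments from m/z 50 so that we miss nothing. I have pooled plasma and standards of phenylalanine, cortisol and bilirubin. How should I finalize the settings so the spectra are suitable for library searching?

Best answer: Change the first mass before anything else. On a Fusion, fragments heavier than about five times that value tend to be poorly detected, probably through inefficient transmission. Your draft therefore risks degraded spectra for precursors above about 250, even though the same setting works on a Q Exactive. The familiar fifteenfold scan range rule is about three times too generous here.

1. Enter a fixed first mass of 85. This is a practical compromise for metabolites mostly under 600.

2. Multiply by five to estimate your reach, which is about 425 and is not a sharp cutoff. If an essential fragment lies well beyond it, divide that fragment's m/z by five and try starting there. An ion at 550 suggests 110, perhaps in a separate scan for the largest precursors.

3. Recover the low end. You will lose amino acid fragments at 70, 72 and 84, as well as creatinine's at 44. Add a scan or injection from 50 for precursors below 250, going lower if you need that creatinine ion. Validate any such split.

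4. Run all three standards from 50, 70, 85 and 100, keeping collision energy, AGC target and maximum injection time fixed. Compare the absolute intensities of heavy fragments and residual precursor. Anything that returns as the start rises was being lost to the scan range, however much it resembled overfragmentation. Take the lowest start that keeps your required ions.

5. Only now adjust energy. Try stepped normalized values of 10, 30 and 50%, looking for a precursor at 15–45% of the base peak.

6. Plot the spectra head-to-tail against references over the range both cover. Judge cortisol and bilirubin separately, since phenylalanine can match well either way.

Please do not skip step 4. The ratio has thin support, from positive mode only, and other facilities' findings are mixed.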